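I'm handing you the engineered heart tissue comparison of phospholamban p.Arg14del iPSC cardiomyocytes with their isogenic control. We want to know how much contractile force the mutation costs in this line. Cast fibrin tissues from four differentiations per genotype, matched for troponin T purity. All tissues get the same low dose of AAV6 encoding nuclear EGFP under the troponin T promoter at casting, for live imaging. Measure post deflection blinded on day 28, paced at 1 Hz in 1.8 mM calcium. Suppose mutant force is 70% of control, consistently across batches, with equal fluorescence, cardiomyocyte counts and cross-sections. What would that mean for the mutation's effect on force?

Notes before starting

The result to explain would be a 30 percent force deficit, repeated across four differentiations per genotype. With purity, cardiomyocyte counts and cross-sections equal, I cannot put it down to having less muscle. I need to see whether anything else could plausibly produce a gap that large.

The virus is the added ingredient. Heavy EGFP expression can impair contraction, and extra troponin T promoters could in principle compete for cardiac transcription factors. But this is a low dose, the protein is directed to the nucleus, and those factors already bind many thousands of genomic sites. Equal fluorescence argues for an equal burden. If the reporter cost both groups five percent, the ratio would still be 0.70. Creating the whole gap would require substantial toxicity confined to the mutant, and I see no convincing route from a little nuclear EGFP to phospholamban function.

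Post mechanics could produce errors of the right size, since stiffness depends on the fourth power of diameter and deflection depends steeply on attachment height. Yet the mutant tissues would need posts about nine percent thicker, or consistently lower seating, in every batch. Ordinary casting variation should scatter across both genotypes, and blinding protects the measurement itself.

Then there are the recording conditions. Pacing at 1 Hz removes differences in beating rate, which matter for a regulator of calcium uptake. Calcium at 1.8 mM is toward the top of the force curve for many engineered tissues, so the percentage could differ at lower calcium or faster pacing. That defines where the number applies without undermining it. Likewise, if the mutation slows maturation by day 28, that is one way of costing force.

I would read the result as it stands: p.Arg14del reduces contractile force by about 30 percent in this line under these conditions, through less force per amount of muscle. Given the isogenic control and agreement between batches, I would be confident in that conclusion, and I will cast the tissues as specified.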